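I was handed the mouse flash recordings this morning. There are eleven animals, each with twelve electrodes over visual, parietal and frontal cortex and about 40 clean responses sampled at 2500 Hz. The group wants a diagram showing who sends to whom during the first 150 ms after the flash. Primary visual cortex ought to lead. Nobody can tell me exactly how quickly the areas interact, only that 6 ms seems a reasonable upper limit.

I need directed connections that change over time, so I will use the General Linear Kalman Filter. My first instinct is to give it all 40 trials at once. But 6 ms at 2500 Hz requires fifteen lags, and a joint fit with the customary constants of about 0.02 would adapt so readily that noise could turn into connections. Visual cortex might disappear among false senders while the fit still looked excellent.

The choice that matters, then, is to run the filter through one epoch at a time and average the connectivity afterward. Erratic errors get damped while recurring connections survive. The peaks will come a little late, which belongs in the figure legend.

I will start with order fifteen, leaning slightly higher if the information criteria conflict. Both constants, one for updating noise covariance and one for coefficient drift, will be 0.02. Forty trials should be ample, since the benefit tends to flatten at around twenty.

For every epoch, I will convert the lag coefficients to A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2500). The arrow from j to k is the squared partial directed coherence, |A_kj|² / Σ_m |A_km|², averaged over epochs and a band that I fix beforehand.

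Could I keep joint fitting? Trimming the order alone is unlikely to save it. I could filter and downsample to 500 Hz with three lags, but might erase fast interactions. Constants around 0.001 are a less tested escape that gives up the quick tracking.

Before drawing anything, I will total each electrode's outgoing arrows, take visual cortex's lead over its nearest rival at its peak, and bootstrap over mice. I want the 95% interval above zero, a believable latency, and stronger flow to known targets than to equally distant controls. My settings are only lightly supported, so the diagram must also survive neighboring orders and constants.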